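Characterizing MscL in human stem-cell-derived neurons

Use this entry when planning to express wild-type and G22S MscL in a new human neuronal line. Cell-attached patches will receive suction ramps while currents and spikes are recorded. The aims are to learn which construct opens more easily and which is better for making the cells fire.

1. Inspect about ten ramps on a few patches per variant, because the pattern below, from rat cortical neurons, is unconfirmed in human cells.
2. Separate small partial bursts from larger, quieter full currents that stop sharply on release. Only full thresholds clearly distinguish G22S, by some 50 mmHg, so first ramps or averages can mask its advantage.
3. Score spikes separately, because in rat neurons they accompany only partial currents.
4. If both waveforms occur, judge sensitivity by full thresholds, and choose the construct for firing by partial responses and spiking.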